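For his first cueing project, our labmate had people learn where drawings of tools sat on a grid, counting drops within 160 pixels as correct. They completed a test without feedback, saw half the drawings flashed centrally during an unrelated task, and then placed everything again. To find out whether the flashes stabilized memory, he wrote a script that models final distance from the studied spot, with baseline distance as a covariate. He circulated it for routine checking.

The script needs another outcome: the distance from each tool's baseline drop to its final drop. People trained this loosely tend to keep their own slightly mistaken positions. A central flash says nothing about location, so it presumably reinforces the mistake along with the memory.

His covariate records how large the initial miss was but loses its direction. Imagine one tool dropped 50 pixels left of target both times, and another dropped 50 pixels left and then 50 pixels right. His model treats them identically, although the second moved 100 pixels.

He should first exclude baseline misses more than two standard deviations above the person's average and balance flashed and unflashed tools on baseline error. Ignoring condition, he should then confirm that most people's final drops average nearer their baseline drops than the studied spots. If so, he should test participants' unflashed minus flashed mean movement against zero. If not, the offsets may be noise, and his original outcome is safer.

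Both scores belong in the report. Stability does not establish correctness, and the sensitivity advantage remains provisional.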